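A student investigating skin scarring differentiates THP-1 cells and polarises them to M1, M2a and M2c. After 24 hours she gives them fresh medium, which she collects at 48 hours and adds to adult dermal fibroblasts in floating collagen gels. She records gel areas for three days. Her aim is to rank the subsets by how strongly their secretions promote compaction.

**1. What is wrong with the customary medium change?**

It removes the polarising agents, which can alter compaction themselves, but also removes the early M1 burst of TNF-α, IL-1β and IL-18. Persistent factors such as IL-8, MCP-1 and TGF-β remain, so the subsets may look alike even when all differ from plain medium.

**2. What should she put on the gels?**

She should measure cytokines in 0–24 hour medium from at least three batches, alongside her later samples. If the distinguishing ones fade, she should make each subset a recombinant cocktail at the mean early concentrations, without polarising agents. Serum must match across treatments, and percentage compaction is 100 × (1 − area/initial area).

**3. When can she trust the ranking?**

Each cocktail, combined with its polarising agents, should compact gels about as much as the real early medium does. A mismatch points to an omitted factor or a wrong active dose. Once they agree, she can rank the cocktails alone, although her conclusion covers only the factors she included.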